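A chemotaxis assay is meant to measure how strongly worms are drawn to an odour. Normal worms set off promptly, but touch-insensitive mutants huddle after washing and start late, which probably makes their attraction seem weaker than it is. More generally, a test timed for the quickest subjects confuses readiness with ability.

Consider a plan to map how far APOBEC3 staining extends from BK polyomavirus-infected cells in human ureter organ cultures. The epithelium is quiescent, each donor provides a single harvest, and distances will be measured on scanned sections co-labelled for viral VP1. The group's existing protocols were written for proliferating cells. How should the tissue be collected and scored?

The only available timetable belongs to a fast subject, and would cut a slower one short. Proliferating cells correspond to the normal worms and intact tissue to the huddled mutants, so the map would wrongly show little or no surrounding response. The remedies differ, however. Worms are allowed to disperse before the odour is added, whereas this lag follows the stimulus, so the extra time must come after infection.

In ureter, APOBEC3 becomes visible when damaged, infected cells are being expelled, and lies mainly in their virus-negative neighbours. Abundant VP1 is no cue to harvest, since it can coexist with almost no APOBEC3 at day 14. Fix infected and mock pieces near day 21, locate extrusion sites at several levels, and measure outwards from them, including cells that lack viral protein.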